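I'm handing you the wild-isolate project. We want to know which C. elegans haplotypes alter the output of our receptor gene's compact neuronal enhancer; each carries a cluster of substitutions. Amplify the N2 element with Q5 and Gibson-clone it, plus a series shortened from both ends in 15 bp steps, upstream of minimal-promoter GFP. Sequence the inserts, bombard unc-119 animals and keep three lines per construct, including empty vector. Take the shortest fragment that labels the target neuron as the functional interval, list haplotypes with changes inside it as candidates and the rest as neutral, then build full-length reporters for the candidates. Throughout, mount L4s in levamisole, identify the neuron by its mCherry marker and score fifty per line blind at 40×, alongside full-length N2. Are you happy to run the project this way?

Before taking this on, I traced what each step might do to the reporter beyond its purpose. Levamisole activates acetylcholine receptors and could alter neuronal activity, but a brief mount is too short to change accumulated GFP much. The unc-119 rescue sequence and vector could contribute neuronal expression, which the empty vector lines should reveal. Bombardment varies copy number and insertion site, but three lines give reasonable protection when asking whether a fragment labels the neuron. Sequencing takes care of PCR errors.

The shortening itself worries me more. As well as locating a core, it strips away sites that boost, restrain or back up that core, and brings vector sequence up against what remains. The shortest fragment that still lights the neuron tells us what is sufficient in N2 sequence, in that construct. It does not tell us where substitutions can change the output of the intact enhancer. A flanking activator site could supply half the normal expression and still be trimmed away without losing visible labelling, especially in a line carrying several copies.

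Substitutions can also do things that deletions cannot. A wild haplotype might create a repressor or activator site in sequence that is entirely dispensable in N2, and clustered changes may act together. Your final full-length reporters would weed out false candidates, but anything already called neutral would never be tested. The full-length N2 control cannot expose those misses either, because it carries none of the variants.

I'm fairly sure this filter risks discarding real functional haplotypes, so I would make two changes. First, I would build every distinct haplotype as a full-length reporter and call none neutral on position alone, leaving the truncations for explaining hits later. Second, because that comparison concerns expression level, I would measure GFP intensity against N2 from single-copy insertions at one common site, so that variation between bombarded lines does not hide modest effects. On that basis I'd be happy to run it.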